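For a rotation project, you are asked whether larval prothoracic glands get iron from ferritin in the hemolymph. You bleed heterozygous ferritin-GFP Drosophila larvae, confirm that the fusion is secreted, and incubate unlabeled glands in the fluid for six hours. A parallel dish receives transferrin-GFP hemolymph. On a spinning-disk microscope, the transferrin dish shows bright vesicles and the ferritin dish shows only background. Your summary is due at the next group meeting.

1. What would be wrong with reporting that the gland uses transferrin and ignores ferritin?

That report would mistake missing label for missing iron. Label per iron atom equals tags per carrier divided by iron atoms per carrier. Transferrin gives about one, whereas a ferritin cage with a few tags and thousands of atoms gives about a thousandth. The same iron supply could thus be a thousand times dimmer. GFP could also interfere with receptor binding, which antibody amplification would not fix. Both explanations are unproven, but they leave your negative inconclusive.

2. Which experiment should you run next?

Test for rescue of glands that need iron and can still traffic vesicles. Knock down AGBE specifically in the gland, which causes red-fluorescing heme precursors to build up. Collect hemolymph from donors raised on iron-supplemented food and on iron-chelated food. Add it to brain-ring gland complexes in Schneider's medium for 24–48 hours initially, adjusting the time from your controls and finishing before morphology changes around day four. Record red fluorescence under ultraviolet light, and measure Alas by quantitative PCR to catch partial rescue.

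Run medium alone as the baseline and co-cultured fat body as the positive control. Also test ferric ammonium citrate and hemolymph from transferrin-1 knockdown donors, verifying that their fat bodies no longer rescue. Include Evi5-deficient glands, whose faulty trafficking should make them resist rescue in culture.

3. What would point to ferritin, and how firmly?

Both readouts must fall below baseline, in a way that needs iron-fed donors, withstands transferrin depletion, and is unmatched by free iron. Cross-check by injecting iron-starved second instars with loaded horse spleen ferritin, iron-free ferritin, heat-denatured loaded ferritin, free iron, or buffer. Evi5-deficient larvae can serve because their block seems incomplete. Intact loaded ferritin should shorten their developmental delay most.

The case remains indirect. It proves neither endocytosis nor uptake by healthy glands, other carriers may contribute, and injected protein could act through another tissue.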